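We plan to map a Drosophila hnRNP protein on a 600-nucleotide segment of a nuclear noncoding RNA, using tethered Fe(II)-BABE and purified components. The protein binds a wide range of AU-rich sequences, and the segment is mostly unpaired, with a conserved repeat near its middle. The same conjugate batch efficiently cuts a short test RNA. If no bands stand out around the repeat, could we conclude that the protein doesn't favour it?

Most people would first suspect inactive iron, but your test RNA takes care of that.

My concern is the abundance of alternative landing places. When a promiscuous binder is offered a long, uncovered chain, many feeble interactions can raise the background until a favoured one is hard to see.

Your segment's other AU-rich stretches could do this, so a featureless lane might lead you to dismiss a real contact at the repeat. I would regard it as inconclusive.

For a splicing regulator on pre-mRNA, dilute nuclear extract can give cleaner cleavage than purified components do. Its proteins probably block enough weak sites to outweigh its quenching of radicals. The evidence is thin even there, and for your fly system this is only a suspicion.

To check, probe 0.1 µM RNA with and without about 9% fly nuclear extract, 1 mM ATP and 20 mM creatine phosphate. Titrate the conjugate around 1 µM, and include mock-conjugated cysteine-free protein in each condition. Confirm that the test RNA is still cut in extract, since catalase can consume the peroxide. If extract uncovers a hidden contact, bands near the repeat should rise relative to the control, and should vanish when you mutate the repeat.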